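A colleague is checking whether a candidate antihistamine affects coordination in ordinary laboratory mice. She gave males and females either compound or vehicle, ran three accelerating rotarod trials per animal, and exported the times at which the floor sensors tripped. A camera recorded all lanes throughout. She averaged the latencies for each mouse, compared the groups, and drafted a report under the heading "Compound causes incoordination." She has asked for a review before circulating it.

The heading claims more than the sensors can show. A mouse that stops keeping pace may grip the rod and be carried around several times before dropping. A compound that relaxes muscles or reduces effort could shorten this stretch while leaving stepping intact. Simply switching the endpoint to the first rotation would be no cure, because it could hide that real drug effect. The footage should be rescored to keep both parts.

1. For each trial, log the moment the mouse completes its first full revolution while hanging on.
2. Keep watching until the fall or time limit, log that total time, and tally every passive revolution. Label trials with no revolution and those that timed out.
3. Take the first timestamp as walking time, using the total if the mouse never rotated. Subtract it from the total to get remaining time, which includes any resumed stepping.
4. Model the three times and the tally by treatment and sex, with trials repeated within mouse. If remaining time is often zero, obtain confidence intervals by resampling whole animals.
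5. Present the mean walking and remaining differences side by side. Together they equal the overall difference.

The heading should follow from that last comparison. If treated mice stop walking sooner, incoordination is a reasonable reading. If they walk about as long but rotate less and drop earlier, the evidence favors reduced capacity or willingness to hang on. Saying that walking is spared requires an interval narrow enough to rule out a loss that matters. Saying that the mice are weak requires a grip or wire-hang test and a look at body weights. If many trials timed out, a faster ramp should be added.

Should the footage prove unusable, she should report reduced rotarod performance and explain that coordination, grip and motivation could not be separated.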